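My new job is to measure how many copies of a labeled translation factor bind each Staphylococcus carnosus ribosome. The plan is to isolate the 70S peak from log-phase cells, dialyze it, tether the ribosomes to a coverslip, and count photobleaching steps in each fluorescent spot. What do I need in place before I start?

I need each spot to be one ribosome. Dialyzed log-phase 70S fractions from a Lactococcus lactis strain show abundant 100S dimers by cryo-EM. S. carnosus also has long-form hibernation promoting factor (HPF), so I should check mine, since two singly occupied partners would mimic double binding.

I'll put the dialyzed stock on a cryo-EM grid and count several hundred uncrowded ribosomes, scoring only 30S-to-30S pairs borne out by 2D averages. With few dimers, I'll note their frequency and start tethering. With many, I'll shelve this stock and try an HPF knockout.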